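In the bacterial membrane channel P66, overproduced with an inserted c-Myc tag, a polyclonal antiserum misses one mutant's full-size complex on Blue Native blots while showing a smaller form. An anti-tag antibody reveals the complex. These blots separate intact assemblies by size, so the usual reading of the missing band would wrongly suggest that the complex never forms.

The anti-tag antibody has its own blind spot on these blots: it misses P66 tagged at the C-terminus, which the antiserum detects as a smaller form. Mutants with the same antiserum pattern also differ in channel function.

Antibody binding sites may be hidden or disrupted in particular forms. Alternatively, a form may simply be too scarce for one antibody to detect.

Before concluding that an insertion impairs assembly, proceed as follows.

1. Check membrane delivery and solubility in your gel detergent, because insoluble protein never reaches the gel.
2. Run duplicate native blots from the same extracts. Include equally expressed, untagged wild type and a strain lacking the protein. Probe one blot for the protein and one for the tag. This recovers bands that either antibody alone misses, but does not resolve every mutant. Workable P66 conditions are 1.25% digitonin, a 4–16% gel, antiserum at 1:10,000 and anti-tag at 1:500.
3. If either antibody shows a specific full-size band, some complex forms, although a partial defect remains possible. If both show only smaller forms, impaired assembly or stability is likely. If one shows nothing, treat it as uninformative, and first try more antibody and longer exposures.
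4. Test function independently, with the same controls. One workable recipe is to record at least 100 channel insertions across at least three planar lipid bilayers in 1 M KCl, looking for wild-type conductance, and add a cellular assay. Retained activity shows that working channels exist, but does not prove full assembly. Lost activity can reflect either damaged pores or failed assembly.

The problem does not affect every insertion. The antiserum detects full-size complexes of some other tagged P66 variants. Both antibodies detect the mutants on denaturing blots, although they can disagree on relative amounts. Whether the problem extends to other proteins, tags, point mutants or normal expression levels isn't established, so check with a second probe whenever your conclusion rests on a missing native band.

One validated antibody is enough to confirm monomer size on a denaturing blot, or when it already shows the full-size complex. Otherwise, infer impaired assembly or stability when both probes show only smaller forms and equally expressed wild type assembles fully. Short of that, report only which forms each antibody detected.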